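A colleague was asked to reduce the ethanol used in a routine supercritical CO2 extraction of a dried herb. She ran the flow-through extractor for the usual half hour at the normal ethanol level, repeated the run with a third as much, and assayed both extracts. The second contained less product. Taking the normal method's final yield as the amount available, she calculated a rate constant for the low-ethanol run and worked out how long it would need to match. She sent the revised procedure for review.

The calculation follows the usual practice of fixing the extractable amount and letting ethanol change only the speed, but a weaker fluid can also lower the level at which yield stops rising. Her single low-ethanol point cannot distinguish a slow extraction from one that has finished low.

She should collect timed fractions at both settings for at least an hour and assay them with a calibrated detector. She should then plot cumulative yield per gram against F = flow × time / plant mass and fit Y = A × (1 − exp(−kF)), allowing each setting its own plateau A and rate constant k.

The relative yield to expect is her half-hour yield ratio multiplied by the gain that the low-ethanol curve shows with extra time. If that curve is already flat, doubling the run adds only about a tenth. If it is still climbing, it may nearly catch up. Published results go both ways, so the procedure should wait until she has checked the late fractions from this herb.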